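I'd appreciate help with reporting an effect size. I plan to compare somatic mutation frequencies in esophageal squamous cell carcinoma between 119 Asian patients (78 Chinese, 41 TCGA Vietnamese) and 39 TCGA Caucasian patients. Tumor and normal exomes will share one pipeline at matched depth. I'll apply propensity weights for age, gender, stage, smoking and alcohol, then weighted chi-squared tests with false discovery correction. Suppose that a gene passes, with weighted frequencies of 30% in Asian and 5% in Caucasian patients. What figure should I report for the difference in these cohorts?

The clearest effect size is the absolute difference in weighted frequencies, which matches the comparison you tested. The ratio is sixfold, but 5% of 39 is only about two patients, so that figure is unstable.

Could pooling Chinese and Vietnamese patients distort the difference? If their frequencies differ, 30% is still the weighted average for the Asian cohort you defined. Heterogeneity would matter if you claimed that figure for each group separately or for all Asian patients, but your question concerns these cohorts. The shared pipeline and matched depth also make the calls comparable.

Give a 95% confidence interval that accounts for the weights, for example by bootstrapping patients and refitting the propensity model each time. The raw sample sizes imply roughly ±11 points, and weighting will probably widen that.

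Report **a weighted difference of 25 percentage points (30% in Asian versus 5% in Caucasian patients)**, with that interval and the FDR-adjusted p-value.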